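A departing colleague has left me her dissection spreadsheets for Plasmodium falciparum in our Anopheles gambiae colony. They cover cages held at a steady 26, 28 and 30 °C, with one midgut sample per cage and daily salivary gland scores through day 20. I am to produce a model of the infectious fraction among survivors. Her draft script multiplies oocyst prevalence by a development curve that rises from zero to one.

An established infection does not always reach the salivary glands. In this pairing almost all do at moderate temperatures, but success drops sharply beyond 28 °C, and at a steady 30 °C I should expect only about a seventh to get there.

The draft forces gland prevalence to catch up with oocyst prevalence eventually. It could explain scarce positives in the hot cage as slow development, although the parasites that succeed in heat develop quickly.

I will therefore fit p(t) = O × C × F(t), where O is oocyst prevalence, C is the chance of ever becoming gland-positive given oocysts, and F(t) is the completed fraction of successful infections. Midgut and gland data go into one fit, with gland positives binomial, and each temperature gets its own C.

Then I will compare C with the gland plateau divided by O. If prevalence is still rising on day 20, I cannot yet call the shortfall failure. The expected size of the drop rests on little replication, so these sheets should determine our value.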